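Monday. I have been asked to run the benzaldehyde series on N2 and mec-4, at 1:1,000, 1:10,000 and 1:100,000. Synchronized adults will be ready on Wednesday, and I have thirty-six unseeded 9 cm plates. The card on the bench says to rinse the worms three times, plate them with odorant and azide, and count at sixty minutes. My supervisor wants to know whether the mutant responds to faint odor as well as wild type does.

A quick run could make mec-4 look worse at smelling than it is. Rinsed mutants spend about 15 minutes clumped while the benzaldehyde evaporates and spreads, and dropping origin worms from my counts won't restore that exposure.

So I'll put both strains on bare agar, wick them dry, and allow 15 minutes. Once I see they have separated, benzaldehyde and solvent go on. Azide follows 5 minutes afterward, since at the outset it could catch aimless wanderers. Every plate then gets 2.5 hours, and only worms trapped at the spots enter my index: (odor − control) / (odor + control).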